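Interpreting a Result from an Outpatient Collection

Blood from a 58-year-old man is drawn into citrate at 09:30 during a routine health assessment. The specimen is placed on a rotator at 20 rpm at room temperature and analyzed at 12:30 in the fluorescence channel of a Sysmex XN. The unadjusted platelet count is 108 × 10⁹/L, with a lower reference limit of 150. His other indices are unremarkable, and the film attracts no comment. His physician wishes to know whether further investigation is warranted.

Continuous agitation is the largest influence on this result. Citrated blood left still for three hours typically loses about 15% of its platelet count, in keeping with the familiar 10–20% allowance. Gentle rotation promotes clumping and raises that loss to about 30%. Neither fluorescence detection nor dilution correction restores the clumped cells.

1. Establish the anticoagulant, delay, agitation and counting mode. For rotated citrate counted by fluorescence, expect to lose about a tenth by 15 minutes, a quarter by two hours and 30% by three. By impedance, allow about a third at three hours.
2. Correct for dilution, unless this has been done already. Here, 108 × 1.1 is about 119.
3. Calculate fresh count = corrected count / (1 − fractional loss). This gives 119 / 0.70 = 170 × 10⁹/L, which is probably normal. Assuming a 15% loss would give 140 and suggest disease. Even fresh citrate can read about a tenth below EDTA, so his circulating count may be higher still.
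4. Report 119 as the dilution-corrected measurement and describe 170 as approximate. Individuals can depart considerably from the typical loss.
5. Confirm with a new specimen, promptly analyzed, before investigating further. The film offers limited reassurance, because a rule requiring five platelets per clump overlooks smaller groups.

The repeat should be collected in EDTA, in which rotation has almost no effect, unless his platelets are known to clump in it. In that case, count citrate immediately or use magnesium sulfate when delay is unavoidable. Either tube must remain upright and still, inverted only at collection and just before analysis. Magnesium sulfate loses almost nothing in three hours at rest, yet about a third on a rotator.

These allowances rest on limited evidence. Other speeds, temperatures, analyzers and transport conditions, and patients with EDTA-dependent clumping, require a local check of paired moving and stationary tubes against their baseline counts.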